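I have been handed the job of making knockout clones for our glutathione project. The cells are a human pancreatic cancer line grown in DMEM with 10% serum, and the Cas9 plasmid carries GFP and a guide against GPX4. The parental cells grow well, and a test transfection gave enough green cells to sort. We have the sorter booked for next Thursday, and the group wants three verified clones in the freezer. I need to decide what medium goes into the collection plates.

Most people would start by adding a ferroptosis protectant such as vitamin E. Before I do, I should ask whether these cells will really die that way.

That choice goes wrong when the deleted gene is GCLC. Pancreatic cancer cells that cannot make glutathione die largely by apoptosis, so vitamin E misses the main cause. They are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, since glutathione alone supports a few days of growth but hardly any colonies, and its ethyl ester may not refill the pool.

My guide targets GPX4, though. Glutathione synthesis stays intact, and what the cells lose is the enzyme that removes lipid peroxides. They should die by ferroptosis, and extra glutathione cannot stand in for the missing enzyme. Vitamin E is the right choice, so I will go ahead as usual.

1. I will add 10 µM vitamin E from transfection onward, so that edited cells are protected as their GPX4 runs out.
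2. I will sort single GFP-positive cells into the same medium and refresh it every two to three days.
3. I will expand the colonies, including slow ones, with vitamin E present at every passage.
4. I will confirm the edit by sequencing and the loss of GPX4 by immunoblotting.
5. I will withdraw vitamin E from a spare plate of each clone and follow viability and BODIPY C11 oxidation, alongside supplemented and parental cells. I will take early readings, because death may be quick.
6. I will freeze three verified clones and write the supplement on their records.

Results with knockouts in this pathway are mixed between labs, so step 5 is my check on our own line. If lipid peroxides rise on withdrawal and vitamin E prevents both that rise and the death, the medium needs nothing more.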